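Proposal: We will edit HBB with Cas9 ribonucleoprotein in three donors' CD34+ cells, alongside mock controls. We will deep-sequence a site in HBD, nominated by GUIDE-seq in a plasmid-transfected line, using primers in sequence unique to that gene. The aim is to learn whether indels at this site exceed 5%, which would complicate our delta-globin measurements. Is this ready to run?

Review: Co-amplifying the closely related HBB would be the standard objection, but your unique primers answer it.

I also paused at a site being picked in one cell system for testing in another. That misleads when the shortlist is taken as complete. Cell-line GUIDE-seq hits can be negative in primary cells while computationally predicted sites are edited, so a claim of overall specificity requires sequencing both groups there.

Your question, however, concerns one named locus, measured directly in the relevant cells. Other sites may well be edited, but discovering them wouldn't change the indel frequency at this one. No wider panel is needed. Proceed as written, and report each donor's HBD value against its mock control and the 5% threshold.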